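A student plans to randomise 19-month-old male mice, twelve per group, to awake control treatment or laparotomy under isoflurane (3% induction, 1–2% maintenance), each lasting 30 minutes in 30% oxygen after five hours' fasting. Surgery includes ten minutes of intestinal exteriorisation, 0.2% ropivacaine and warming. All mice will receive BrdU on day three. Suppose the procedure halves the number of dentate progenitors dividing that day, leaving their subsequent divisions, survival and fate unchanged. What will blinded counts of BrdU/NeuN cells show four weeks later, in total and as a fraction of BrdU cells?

BrdU labels cells copying their DNA on day three, so operated mice start with half as many labelled progenitors. Each then divides, survives and differentiates normally, preserving both that ratio and the proportion becoming neurons.

Could oxygenation account for the difference? Isoflurane depresses breathing, but substantial hypoxia is unlikely during just 30 minutes at these doses in 30% oxygen, and the controls share that mild enrichment. There is no reason here to alter the prediction.

Four weeks later, operated mice should have **about half as many BrdU/NeuN cells in total, while the fraction of BrdU cells expressing NeuN is unchanged**.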